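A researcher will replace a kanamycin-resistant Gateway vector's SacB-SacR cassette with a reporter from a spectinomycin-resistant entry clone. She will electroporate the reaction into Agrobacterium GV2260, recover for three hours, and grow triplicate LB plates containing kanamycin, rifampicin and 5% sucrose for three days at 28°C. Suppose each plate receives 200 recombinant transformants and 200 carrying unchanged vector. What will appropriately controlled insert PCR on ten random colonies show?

I start with what each selective agent does. Rifampicin selects for GV2260, and kanamycin selects for the binary backbone, which both kinds of transformant carry. The spectinomycin-resistant entry clone cannot support a colony here. Without sucrose, I would therefore expect about 400 colonies and five positives in ten. With sucrose, cells retaining SacB make levansucrase, whose activity is toxic in Agrobacterium, while recombinants have lost the gene.

Could 5% sucrose inhibit the recombinants as well? That is about 0.15 M, a modest osmotic addition for a bacterium that readily uses sucrose as a carbon source. It would have to eliminate around 95% of the 200 recombinants just to leave her short of ten colonies on a plate. I see no reason to expect anything close to that, and slightly slower growth would not favour the unchanged vector.

I also wonder about escape through an inactive sacB. For escapers to make up even one colony in ten, about 22 of the 200 unchanged transformants would have to survive. Spontaneous inactivation is normally far rarer, and even a generous rough estimate of 1% would add only two colonies. Three hours of recovery allows little division and gives the cassette time to be expressed.

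I expect roughly 200 colonies per plate, nearly all recombinant. The PCR will most likely show the correct reporter band in all ten picks, with an occasional negative at most, while the unchanged-vector and water controls show no insert band.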